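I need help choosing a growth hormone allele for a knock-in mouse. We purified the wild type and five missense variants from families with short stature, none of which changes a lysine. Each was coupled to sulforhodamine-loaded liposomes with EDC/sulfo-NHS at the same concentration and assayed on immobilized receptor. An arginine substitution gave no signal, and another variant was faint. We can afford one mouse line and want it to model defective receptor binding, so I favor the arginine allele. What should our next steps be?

Repeat the comparison with all six proteins anchored through one defined site before ordering the mouse. Random coupling can make a hormone that binds normally look inactive, even when its lysines match the wild type. The likely reason is that substitutions change the amount attached or bury the binding face. This rests on a single protein family and an inferred mechanism, but your present data cannot exclude it.

1. Add the same Avi-tag to the wild type and each variant, at a terminus clear of the receptor contacts. This common anchor is the essential change.
2. Incubate 100 µM protein with BirA, 150 µM biotin, 10 mM ATP and 10 mm magnesium acetate for two hours at 30 °C. Remove free biotin thoroughly.
3. Boil a gel sample, cool it, and add a threefold excess of neutravidin. Nearly all the hormone should shift on SDS-PAGE.
4. Couple neutravidin to a single liposome batch, purify it, and preincubate a portion with each hormone.
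5. Titrate from around 1–4 nM protein at 1 µM total lipid. Too much protein can reduce the signal, so choose an equal molar loading no higher than the peak.
6. Assay each preparation on receptor and on blocker alone, because substitutions can also affect stickiness.
7. Measure your preferred candidate and the wild type, uncoupled, by SPR or BLI. Liposomes report avidity even when the protein is oriented.

If recloning is impossible, try two to five equivalents of NHS-biotin. That labeling is still random, signals tend to be weak, and a large excess can destroy binding, so step 7 becomes decisive.

If the arginine variant binds normally in these tests, drop it as a model of defective binding. Choose an allele whose defect persists both on oriented liposomes and as free protein. Meanwhile, record only that the original conjugate showed no detectable binding.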